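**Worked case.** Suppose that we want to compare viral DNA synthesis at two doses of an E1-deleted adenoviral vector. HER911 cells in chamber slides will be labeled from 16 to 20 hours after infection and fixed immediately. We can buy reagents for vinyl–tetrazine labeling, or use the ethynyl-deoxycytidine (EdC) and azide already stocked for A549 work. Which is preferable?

**Solution.** Long-term analog toxicity is of little concern, since the cultures are fixed after only four hours of exposure.

The stocked method, however, earned its reputation in different cells. A metabolic tracer reports both how much synthesis occurs and how readily the host processes the tracer. When processing is poor, high and low rates look alike.

That is the prospect with EdC in HER911, probably because the cellular kinases activate it inefficiently. Both doses would read near background despite replication, suggesting that dose makes no difference.

Buy the vinyl reagents, since EdC cannot usefully label viral DNA in this line. Pulse with 50 µM 5-vinyl-2′-deoxyuridine (VdU), fix, permeabilize, and immunostain viral DNA-binding protein in far-red. Ordinary tetrazine dyes do not reveal the VdU, so use the intercalator acridine orange–6-methyl-tetrazine, fresh at 50 µM, for 4 hours at 37°C. Compare doses once the antibody-marked compartments prove brighter than those in infected wells stained without VdU.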